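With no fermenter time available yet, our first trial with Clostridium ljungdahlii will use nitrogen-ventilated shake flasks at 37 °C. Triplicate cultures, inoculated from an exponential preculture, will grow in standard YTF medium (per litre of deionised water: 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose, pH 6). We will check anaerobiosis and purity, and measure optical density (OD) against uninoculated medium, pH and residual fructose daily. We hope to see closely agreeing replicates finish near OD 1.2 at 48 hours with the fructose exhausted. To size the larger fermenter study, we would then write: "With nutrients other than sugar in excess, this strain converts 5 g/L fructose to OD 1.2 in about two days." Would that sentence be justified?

Your checks cover oxygen, contamination and medium colour, and an exponential inoculum should limit lag. Daily sampling is coarse, but adequate for "about two days". The hoped-for result would thus establish what happens in these flasks.

The difficulty is "with nutrients other than sugar in excess". Exhausting the fructose does not show this, because a culture short of something else can still finish its sugar, more slowly or with a lower yield. Replicates sharing the same shortage would agree closely.

With 26 g/L of yeast extract and tryptone supporting roughly 0.4 g/L of dry cells, amino nitrogen should be ample. Metals are less secure, since you use deionised water and add none. The complex ingredients might supply around 1 mg/L of iron, not all of it available, while the cells could need several tenths of a milligram per litre. That is no assured excess for an acetogen dependent on ferredoxin and iron–sulfur enzymes, and its nickel and tungsten supplies are also incidental.

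The same metal-rich pathway recaptures the CO2 released from fructose, disposing of electrons and conserving extra energy. Your medium has no added bicarbonate, and nitrogen ventilation removes CO2, so this too could restrict growth. Either shortage could change the rate, yield and products without showing up as leftover sugar or an unusual pH. A fermenter with different metal or gas supplies could then depart from the very figures you used to size it.

The sentence would therefore not be justified by this trial alone. Run two additional sets of triplicates alongside it, one with ferrous iron and a trace-element mix, and one with those metals plus CO2 in the gas, matching starting pH and using each medium as its own blank. Compare growth and fructose use often enough to resolve the growth phase. If neither set does better, those two limitations are reasonably excluded; if one does, size the fermenter from that condition. Until then, a successful trial would support only: "In nitrogen-ventilated flasks of standard YTF at 37 °C, this strain consumed 5 g/L fructose and reached OD 1.2 within two days."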